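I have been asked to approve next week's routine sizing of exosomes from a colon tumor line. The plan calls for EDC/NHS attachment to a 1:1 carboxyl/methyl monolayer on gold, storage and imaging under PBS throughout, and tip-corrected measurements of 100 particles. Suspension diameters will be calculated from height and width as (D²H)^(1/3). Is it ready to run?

Collapse on drying is the familiar concern, but these samples never leave buffer.

I am less comfortable with relying on a formula to reverse whatever attachment does to a compliant object. That works if each object keeps its volume and all have an equal chance of being counted. A surface that tears some or selects among them violates those conditions without any warning from the calculation.

Our exosomes would probably be pulled flat by the methyl groups and direct amide bonds. Worse, this surface yields volume-equivalent diameters around half those on poly-L-lysine/glutaraldehyde mica, possibly owing to rupture or selective capture. We would record a misleadingly small size and believe it already corrected.

I won't approve it yet. Avoiding poly-L-lysine is no reason to keep the gold, since the coated mica retains more exosomes and leaves them taller. I will substitute fresh mica with 0.01% poly-L-lysine, followed by 0.2% glutaraldehyde and 15 µL of exosomes in amine-free buffer, with 30 minutes and a PBS rinse for each. Because that preference rests on little evidence, I will also require electron microscopy of the same stock before we release any diameters.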